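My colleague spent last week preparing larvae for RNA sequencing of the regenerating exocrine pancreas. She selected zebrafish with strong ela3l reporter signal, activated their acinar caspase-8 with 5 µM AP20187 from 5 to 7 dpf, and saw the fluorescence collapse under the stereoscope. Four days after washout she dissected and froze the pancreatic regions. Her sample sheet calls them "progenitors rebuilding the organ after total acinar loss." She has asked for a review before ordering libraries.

I would hold the order and repeat the ablation at 7–9 dpf with the same dose. She treated during rapid developmental proliferation, when strong fluorescence gives no assurance that every future acinar cell is vulnerable. Several percent of the tissue typically remains, probably because immature cells activate the transgene after washout. Their expansion could dominate the growth signature she hopes to assign to progenitors.

For the repeat, she should set aside larvae every two days from washout through day 8, with EdU during the preceding 48 hours. On days 2–4, acinar volume relative to age-matched controls should approach zero, and nuclei carrying both reporter and EdU should be scarce. She can confirm depletion by ela3l and trypsin qPCR. Frequent double labeling would call for a later start.

She should also extend sequencing to days 6–8, when the delayed recovery gathers speed. A ptf1a reporter will show the few ela3l-negative cells thought to supply it, although proof requires lineage tracing. Her frozen material remains useful if relabeled as recovery from partial ablation.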